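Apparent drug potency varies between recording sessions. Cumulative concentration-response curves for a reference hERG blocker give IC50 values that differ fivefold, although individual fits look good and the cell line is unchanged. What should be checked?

Check drug delivery first. Many hERG blockers, including terfenadine, astemizole and cisapride, stick to tubing and plastic, and losing a similar fraction at each concentration shifts the IC50 while leaving a convincing fit. Make fresh dilutions in glass from single-use DMSO aliquots, use short PTFE lines, and standardise priming and flow.

Next, inspect the time courses. Block at low concentrations can take over ten minutes to settle, so advancing early underestimates potency. Rundown does the opposite by masquerading as block. Require a stable baseline and a plateau at each concentration, and run vehicle controls of equal duration.

Then compare recording conditions. Block often depends on pulse duration, frequency, temperature and external potassium, so fix all four and measure temperature in the chamber. Large currents also introduce voltage errors, so compensate series resistance by 70 to 80% and keep the residual error below about 5 mV.

The quickest way to separate these is to overlay tail current against time from your most and least potent sessions. A sloping baseline suggests rundown, while a flat baseline followed by unfinished decays suggests insufficient exposure. Clean plateaus at different levels point to concentration or conditions, so compare fresh drug through the usual lines with direct bath exchange. If long recordings remain unreliable, use one concentration per cell and pool the results. About twofold variation between sessions is ordinary.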